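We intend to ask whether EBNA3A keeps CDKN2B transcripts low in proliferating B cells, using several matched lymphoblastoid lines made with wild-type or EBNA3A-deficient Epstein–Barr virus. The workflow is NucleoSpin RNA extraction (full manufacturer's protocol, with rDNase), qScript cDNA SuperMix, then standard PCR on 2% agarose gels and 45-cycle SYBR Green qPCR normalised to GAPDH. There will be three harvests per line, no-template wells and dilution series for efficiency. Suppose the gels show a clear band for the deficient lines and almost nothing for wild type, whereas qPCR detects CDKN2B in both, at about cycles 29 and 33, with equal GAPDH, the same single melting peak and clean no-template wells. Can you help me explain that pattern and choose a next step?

A gel shows the product accumulated at one chosen cycle, whereas qPCR records when that product crosses a threshold. Four cycles correspond to about sixteenfold at perfect efficiency, or thirteenfold at 90%. If standard PCR stops at roughly 30 to 35 cycles, that difference can easily separate a clear band from a barely visible one.

Carried-over genomic DNA could give the same melting peak if the primers do not span an intron, and no-template wells would not reveal it. However, the protocol includes on-column rDNase digestion, and the subsequent washes remove the enzyme and its salts before cDNA synthesis. To create the difference, residual DNA would have to be consistently over tenfold more abundant in deficient preparations across lines and harvests, which is implausible. An equal trace could contribute at cycle 33, but would make the measured difference an underestimate.

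SYBR Green also reports primer dimers, especially over 45 cycles, but the shared single peak and clean blanks argue against these. Equal GAPDH likewise argues against differences in recovery or reagent inhibition large enough to matter.

The two assays agree: CDKN2B transcripts are roughly thirteen- to sixteenfold higher without EBNA3A, and the wild-type level falls near the gel's detection limit. This supports EBNA3A keeping CDKN2B low, directly or indirectly. Report the efficiency-corrected ratio, with a no-reverse-transcriptase check before calling the wild-type signal residual transcription. The most useful next experiment is to restore EBNA3A in deficient cells and see whether CDKN2B falls.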